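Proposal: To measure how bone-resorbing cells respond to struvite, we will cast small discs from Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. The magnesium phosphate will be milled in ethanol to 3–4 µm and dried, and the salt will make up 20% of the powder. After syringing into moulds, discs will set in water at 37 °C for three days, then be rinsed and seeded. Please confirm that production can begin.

Review: The starting material is worked very hard, and no lightly worked version is included. Maximising one stage of a preparation can reduce the final yield if it leaves the next stage short of an ingredient. In subtractive hybridization, a method for enriching differences between DNA samples, a long first annealing consumes the free strands that the second needs, and the library can fail altogether.

The ingredient at risk here is water, although by another mechanism. It has to replace the glycerol, and fine particles probably impede it by narrowing pores and hardening the surface early. Struvite takes six waters and dittmarite just one. You would be reporting a response to struvite from cells that had scarcely encountered it.

With this recipe, fine milling changes the hydrate without increasing conversion, and even small discs can end up with almost no struvite. Please sieve the crushed material below 355 µm, dry-mill for roughly an hour, and confirm a median near 13 µm by laser diffraction in isopropanol. Should the paste be too stiff, substitute about 25% fine powder, accepting some loss of struvite. The discs will still contain several phases, so determine their composition by Rietveld refinement at three and seven days before seeding any.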